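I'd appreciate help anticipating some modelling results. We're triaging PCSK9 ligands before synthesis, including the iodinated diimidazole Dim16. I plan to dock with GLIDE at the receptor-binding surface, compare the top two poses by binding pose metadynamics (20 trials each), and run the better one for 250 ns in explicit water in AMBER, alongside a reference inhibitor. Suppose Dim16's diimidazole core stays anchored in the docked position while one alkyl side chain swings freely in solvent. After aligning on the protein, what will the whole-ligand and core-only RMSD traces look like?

I think of RMSD as an average of squared atomic displacements. After alignment on the protein, anchored core atoms contribute little, while the swinging chain contributes a lot. As a rough example, if a fifth of the heavy atoms move 5 Å and the rest move 1 Å, the whole-ligand RMSD is the square root of 5.8, or about 2.4 Å, while the core reads 1 Å.

Could the alignment itself blur that contrast? If I included mobile PCSK9 loops or termini in the fit, their motion could make an anchored core appear to drift. They would have to shift the fitted binding site by an ångström or more, which is unlikely with a fit on the ordered backbone.

So I expect the core-only trace to settle quickly onto a low, flat plateau, roughly 1–2 Å. The whole-ligand trace should generally sit higher and fluctuate more, roughly 2–4 Å depending on chain length, with reversible jumps as the chain changes conformation and dips when it revisits its starting position. Neither should climb steadily. I would read that as a retained pose with a flexible substituent, and would not reject Dim16 for its noisier whole-ligand trace.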